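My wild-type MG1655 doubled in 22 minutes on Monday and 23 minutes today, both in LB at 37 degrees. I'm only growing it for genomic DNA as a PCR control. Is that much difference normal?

Yes, that's completely normal. MG1655 typically doubles in about 20 to 25 minutes in well-aerated LB at 37 degrees, and a one-minute difference can come just from which OD readings you include in the fit. It has no bearing on the DNA.

Go ahead and extract from about 1 mL of overnight culture, then use 1 to 10 ng per PCR. Freeze a few diluted aliquots at minus 20 degrees so you won't need to grow it again.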